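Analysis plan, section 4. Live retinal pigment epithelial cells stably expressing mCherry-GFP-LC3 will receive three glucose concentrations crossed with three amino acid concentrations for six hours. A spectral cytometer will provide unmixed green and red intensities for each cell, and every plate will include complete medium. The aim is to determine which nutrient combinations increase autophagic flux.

Each fluorophore will be scored separately, because mCherry can decline nearly as far as GFP by six hours, cancelling real flux in their ratio. Cells expressing mCherry-GFP without LC3 will receive all nine media to correct for nonspecific changes. For each line and fluorophore, F will be median intensity divided by its same-plate complete-medium value. The endpoint, 1 − F(LC3 line)/F(control line), will represent autolysosome formation for GFP and degradation for mCherry. Since findings differ among laboratories, a pilot time course will check whether mCherry falls in these cells.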